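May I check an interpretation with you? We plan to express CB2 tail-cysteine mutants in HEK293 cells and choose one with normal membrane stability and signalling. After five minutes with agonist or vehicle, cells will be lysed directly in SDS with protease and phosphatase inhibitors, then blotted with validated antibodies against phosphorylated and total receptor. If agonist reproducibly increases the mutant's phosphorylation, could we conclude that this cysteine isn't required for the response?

You are vetting a protein in one environment and then extracting it into another, which can uncover weaknesses that the first concealed. CB2 lacking its palmitoylated cysteine, for example, can look normal in membranes but lose activity quickly in detergent. Your mutant could have that very defect.

For it to mislead you, however, the readout would have to depend on the receptor staying folded after extraction. Your phosphorylation happens in living cells, and SDS then denatures the receptor deliberately. The phosphate remains covalently attached however fragile the fold would have been.

So yes, that result would show that the cysteine is unnecessary for agonist-induced phosphorylation at the site your antibody detects. Choose the mutant as planned, normalise phosphorylated to total receptor, and compare agonist with vehicle.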